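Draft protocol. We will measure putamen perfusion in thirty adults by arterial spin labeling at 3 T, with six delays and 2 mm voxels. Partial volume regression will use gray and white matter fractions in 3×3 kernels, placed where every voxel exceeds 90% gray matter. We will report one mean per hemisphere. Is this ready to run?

Comments. Differences in arrival time are already covered by the six delays.

The model does assume that one compartment contributes nothing, and such assumptions can load an omitted signal onto the fitted terms. Cerebrospinal fluid carries label, and ignoring it raises estimates by some 10% in cortex and 30% in choroid plexus, so it normally belongs in the regression.

That requires appreciable fluid within the kernel. Yours contain almost pure gray matter, where modeling fluid brings little benefit and its coefficient is unstable. Proceed as drafted:

1. Resample the tissue fractions into perfusion space and select the kernels.
2. Run the two-tissue regression at each delay.
3. Fit the kinetic model to the gray matter coefficients.
4. Average perfusion within each putamen.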